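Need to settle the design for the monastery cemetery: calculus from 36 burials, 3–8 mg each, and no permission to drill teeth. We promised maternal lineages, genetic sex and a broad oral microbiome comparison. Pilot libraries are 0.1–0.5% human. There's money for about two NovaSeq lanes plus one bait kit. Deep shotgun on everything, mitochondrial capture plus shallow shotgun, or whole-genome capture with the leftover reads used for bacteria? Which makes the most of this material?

I'd choose mitochondrial capture plus shotgun sequencing of the uncaptured libraries, with most of the sequencing going to the shotgun. Whole-genome capture tends to enrich calculus only modestly. Its leftover reads can give a reasonable phylum-level profile, but the share of 16S reads you can assign to taxa may halve, so that route can need twice the sequencing. Deep shotgun alone would leave many mitochondrial genomes too thin to call.

Extract from about 2 to 5 mg, keeping a reserve where possible, with a protocol that retains short fragments. Make double-stranded libraries with unique dual indexes and partial UDG treatment, which leaves terminal damage for authentication. Carry extraction and library blanks throughout, and include burial soil if available. Then split each amplified library between shotgun, capture and the freezer.

Aim for 15 to 20 million shotgun read pairs each at 2 x 75 or 2 x 100. That is ample for the microbiome and gives roughly 15,000 to 100,000 human reads before filtering, while several thousand unique reads usually suffice for sexing. Use an X-to-autosome method such as Rx, and confirm the call on damaged reads where numbers allow. The total is 540 to 720 million pairs, about what two SP lanes deliver, so check which flow cell you were quoted.

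For mitochondria, capture in pools of four to six libraries with similar human content, budget for two rounds, and sequence 1 to 2 million pairs each. Aim for at least 10-fold unique coverage, check contamination with schmutzi, and assign haplogroups with HaploGrep. Expect some failures, and remember that a shared common haplotype doesn't prove close kinship.

Run the shotgun lane first, so you can use the second for captures and top-ups. If duplication is already high, make another library from the extract, since more sequencing won't help. With two S4 lanes, you could afford around 100 million pairs each, which opens up strain analysis and assembly, but I'd still buy the mitochondrial baits.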